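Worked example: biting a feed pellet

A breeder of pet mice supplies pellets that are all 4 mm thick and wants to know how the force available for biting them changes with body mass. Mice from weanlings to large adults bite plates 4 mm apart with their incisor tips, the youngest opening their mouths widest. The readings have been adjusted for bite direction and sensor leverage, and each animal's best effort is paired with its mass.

The plates match the pellets, so the readings already represent the force of interest. Had the aim been peak force at each mouse's best gape, the optimal angle would need estimating by size class, since it can shift with size and a shared curve can distort the exponent. Here, any disadvantage from opening wide is a real part of biting the food and belongs in the result. Regress log force on log mass without angle correction, and report the slope and its confidence interval as applying to a 4 mm gape.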